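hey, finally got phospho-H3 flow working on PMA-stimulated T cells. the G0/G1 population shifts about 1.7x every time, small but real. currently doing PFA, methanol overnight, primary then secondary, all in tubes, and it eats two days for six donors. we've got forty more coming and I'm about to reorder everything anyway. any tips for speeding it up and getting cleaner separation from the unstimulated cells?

Switch to a directly conjugated antibody and 96-well plates, which should cut staining to an afternoon.

1. Order one lot of your current clone in Alexa Fluor 647 for low autofluorescence. Titrate for the best stimulated/unstimulated ratio.

2. Fix donors as they arrive, bank them in 90% methanol at -80°C, and stain in batches. For same-day runs, 30 minutes on ice usually suffices.

3. Barcode each donor's conditions with an amine-reactive dye and stain them together to reduce variation.

4. Wash out methanol twice, acquire slowly, and gate tightly on G0/G1 singlets.

Before ordering in bulk, compare old and new protocols on two donors, since you lose secondary amplification. Try an acetylation-tolerant or S10ph/K14ac antibody alongside, because neighboring acetylation can hide induced Ser10 phosphorylation. So can K9 dimethylation, though it may not matter in T cells. Include a peptide-validated H3K9me2S10ph antibody in that pilot to see whether separation improves.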